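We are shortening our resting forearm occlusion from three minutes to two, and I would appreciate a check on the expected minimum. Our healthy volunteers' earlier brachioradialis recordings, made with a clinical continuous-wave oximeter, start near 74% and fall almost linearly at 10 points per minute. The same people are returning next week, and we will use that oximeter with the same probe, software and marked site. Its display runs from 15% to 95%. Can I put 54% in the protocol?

Yes, 54% is a sensible expectation. A borrowed desaturation rate becomes unreliable when it crosses to a different instrument, geometry or muscle, as when a continuous-wave slope is used to predict a time-domain recording. Your rate comes from the very device, site and people you will measure, so you can use it directly.

Calculate the minimum as baseline minus rate times duration, which gives 74 − 10 × 2 = 54%. Two minutes lies within the period over which you have already seen a nearly straight decline, and the answer is well above the display's lower limit. For individual predictions, use each person's own baseline and slope, and quote the spread alongside the typical value.

On the day, let the resting signal settle, inflate the cuff as before and confirm that the finger pulse is lost. Release at two minutes. Fit desaturation over the first minute and reoxygenation from release until the trace crosses baseline. You need no conversion factor or extra device comparison, so go ahead as planned.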